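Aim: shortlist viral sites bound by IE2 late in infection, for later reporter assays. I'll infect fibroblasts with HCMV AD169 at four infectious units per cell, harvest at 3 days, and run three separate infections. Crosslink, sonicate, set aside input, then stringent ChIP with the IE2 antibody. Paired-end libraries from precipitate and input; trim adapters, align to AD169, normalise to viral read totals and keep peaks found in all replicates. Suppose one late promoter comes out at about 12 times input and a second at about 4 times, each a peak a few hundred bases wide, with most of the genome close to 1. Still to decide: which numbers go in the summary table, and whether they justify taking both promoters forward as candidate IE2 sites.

The readout is the share of viral fragments recovered at each position, relative to that position's share of input. Viral DNA is abundant at three days, so some will stick to beads or antibody and survive washing. Without IE2 binding, however, this carryover should roughly follow input and give a ratio near 1 throughout. To create these peaks, it would have to favour two short stretches by fourfold and twelvefold in three separate infections despite stringent washing. That is unlikely against an otherwise flat genome. Uniform background would mainly compress real enrichment, while input accounts for copy number and much of the sequencing bias.

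A more selective alternative is that busy promoters are crowded with protein and can be recovered preferentially, or that IE2 is crosslinked there through a partner. The first could contribute to the weaker peak, but a general transcription artefact should mark many active regions of this heavily transcribed genome. Narrow, isolated peaks argue against it. Indirect recruitment remains possible, but would still make a site worth testing.

Both promoters should go forward as candidate IE2-associated sites, with the twelvefold site first. The table should give peak coordinates, summit, width, nearest gene and distance to its start site, precipitate and input counts, and normalised fold enrichment for each infection with its mean and range. Total viral reads per library and the background ratio near 1 should accompany these. The values of about 12 and 4 describe relative enrichment, so they do not give the fraction of genomes occupied or a threefold difference in affinity. An IgG precipitation would be useful confirmation but is not needed for this shortlist, and reporters with and without IE2, using intact and mutated sites, can then test function.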